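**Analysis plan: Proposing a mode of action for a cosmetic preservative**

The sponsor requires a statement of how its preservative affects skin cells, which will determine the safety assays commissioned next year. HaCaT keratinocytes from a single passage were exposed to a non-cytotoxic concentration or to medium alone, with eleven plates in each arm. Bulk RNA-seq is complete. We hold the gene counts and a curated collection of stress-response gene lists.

**Rationale.** The statement will rest on gene-set enrichment analysis (GSEA), so a spurious set would send testing toward the wrong mechanism. Highly uniform plates let signal-to-noise scores escalate with transcript abundance. The customary sample permutation strips those extremes from its reference distribution and can implicate a stress response through just a few heavily sequenced genes, despite generous replication.

**Test selection.** The analyst will record edgeR dispersions and chart the spread of signal-to-noise scores, computed after median-of-ratios normalization, across count-ordered blocks of 1,000 genes. Sustained widening beyond the lowest counts will trigger preranked GSEA, using signed scores for the whole expressed transcriptome, classic unweighted scoring, and gene-set permutation. Sample permutation will be retained if spread is flat and most dispersions are above 0.1.

**Requirements for naming a mechanism.** Its leading edge must extend beyond a few abundant genes. Size-matched random sets should almost never reach a false discovery rate below 0.05. Because random sets cannot expose inflation from correlated genes, camera must also support the finding. Mechanisms that miss any requirement will be reported to the sponsor as provisional.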